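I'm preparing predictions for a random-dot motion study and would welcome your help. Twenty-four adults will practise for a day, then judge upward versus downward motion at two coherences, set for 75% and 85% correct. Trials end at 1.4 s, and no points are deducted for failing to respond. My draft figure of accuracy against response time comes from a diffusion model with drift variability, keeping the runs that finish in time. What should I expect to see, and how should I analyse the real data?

Redraw the figure first. Give each curve an early peak and a gradual fall to approximately 50% at 1.4 s, so the easier coherence drops further and meets the harder one. Predict omissions of around 1% or less.

Your simulation treats the time limit as something participants ignore. Once they have learned it, they appear to need less evidence with each passing moment, even with no points at stake. Their final responses rest on almost no net evidence, so your model's plateau could overshoot deadline accuracy by about 20 percentage points.

Reports from different laboratories conflict, so verify the prediction as follows.

1. Record the omission count for every observer at each coherence.
2. Regress trial-level correctness on response time (RT) using logit(p) = b0 + b1·min(RT − a, 0) + b2·max(RT − a, 0). Restrict b1 to zero or above to soak up early guesses, and select a by grid search on squared error.
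3. Compute deadline accuracy as the inverse logit of b0 + b2·(1.4 − a), and give its group confidence interval. Avoid substituting the last RT bin, whose earlier responses bias it upward.
4. Validate this partial extrapolation. The RT distribution should taper smoothly, and the same regression should stay above chance on your existing fixed-bound simulations.
5. Infer urgency only if accuracy falls steeply, ends near chance and comes with few omissions. Drift variability can mimic the fall, but produces too many omissions when made large enough to approach chance.
6. Compare your model with a version in which both accumulators receive an identical growing urgency signal. Retain drift variability in each, and leave the signal's offset and shape free instead of imposing an optimal late surge.
7. Alongside BIC, show how well each reproduces omissions and late accuracy, since sparse late trials carry little weight in the fit.

Reconsider the predicted endpoint if observers often miss the limit, have not learned it, or naturally finish long before it.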